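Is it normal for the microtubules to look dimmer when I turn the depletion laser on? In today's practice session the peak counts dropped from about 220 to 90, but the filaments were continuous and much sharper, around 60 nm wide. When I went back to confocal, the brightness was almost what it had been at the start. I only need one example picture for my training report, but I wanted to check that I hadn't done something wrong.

Yes, that's normal, and you haven't done anything wrong. The depletion laser switches off fluorescence around the edge of the excitation spot, so fewer molecules contribute to each pixel. Some signal is lost at the centre too, so keeping about 40% of the peak is reasonable.

Continuous 60 nm filaments are a good result, and the recovery in confocal shows that you bleached very little.

If you saved that image, use it. Otherwise, take a confocal and then a STED image of a fresh area with the same settings and pixels of about 20 nm. Show them side by side with a scale bar, noting that the contrast was scaled separately. A line profile across the same filament in both shows the improvement nicely.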